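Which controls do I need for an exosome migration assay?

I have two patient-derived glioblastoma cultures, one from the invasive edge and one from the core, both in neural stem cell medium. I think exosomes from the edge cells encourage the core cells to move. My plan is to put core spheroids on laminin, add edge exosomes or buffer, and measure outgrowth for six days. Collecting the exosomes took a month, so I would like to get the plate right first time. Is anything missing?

Best answer: Include wells where you suppress the core cells' own exosome release with GW4869, and ask whether edge exosomes bring migration back. Your recipients make exosomes continuously and sit in strong growth factors. If that already saturates their response, an active preparation will look just like buffer.

1. Titrate GW4869 on the core cells. Try 10–20 µM, and accept only a dose that leaves them viable for all six days.

2. Check that vesicles released per cell actually fall. Expect a third or more of the output to remain, because other production routes stay open. If no tolerated dose lowers it, this design cannot answer your question.

3. Plate four groups with identical DMSO. A gets vehicle and plain liposomes, B gets vehicle and edge exosomes, C gets GW4869 and liposomes, and D gets GW4869 and edge exosomes.

4. Use exosomes from untreated edge cells, starting at 10 µg/mL protein, at plating and every 48 hours. Keep the drug in C and D throughout.

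5. Image every day, dividing each spheroid's area by its starting value.

6. Make D − C your main result. B − A is the effect of addition alone, and A − C is the effect of inhibition. If inhibition is clear, report (D − C)/(A − C) as the fraction restored. Across independent repeats, test (D − C) − (B − A) to learn whether the exosomes do more under suppression.

If D beats C while B looks like A, edge exosomes can support core cells that are short of their own. Before calling that special to the edge, add back an equal amount of core exosomes under the drug.

GW4869 also changes ceramide metabolism, so slowing without rescue may have nothing to do with exosomes. Check that by RAB27A knockdown. A mock isolate from cell-free medium, a proliferation measurement and lower growth factors are sensible extras. The evidence for this design is narrow, so don't skip the first two steps.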